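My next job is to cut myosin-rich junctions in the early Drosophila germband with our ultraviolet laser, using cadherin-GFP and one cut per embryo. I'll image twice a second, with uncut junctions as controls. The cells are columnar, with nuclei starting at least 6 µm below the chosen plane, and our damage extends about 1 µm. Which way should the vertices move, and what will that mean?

Ordinary tissue flow could resemble recoil, but the uncut junctions will show how much it contributes.

I'm aiming with one label, so I should ask whether something invisible shares the damaged volume and could affect the response. In the flat amnioserosa, nuclei sit just under junctions, and hitting them is associated with outward movement that imitates tension. For that to mislead me, a nucleus has to be within reach.

Mine are about 5 µm beyond the deepest damage. I therefore expect the vertices to spring apart, as they ordinarily do at myosin-rich junctions, and I can read that as tension. I'll keep the single marker, focus on the junctional plane and cut midway between vertices. Then I'll measure their initial separation speed and compare it with the uncut controls.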